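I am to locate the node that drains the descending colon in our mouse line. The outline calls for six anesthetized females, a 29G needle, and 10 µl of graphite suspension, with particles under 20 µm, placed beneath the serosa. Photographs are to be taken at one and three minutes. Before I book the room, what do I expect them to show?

The material seems to have been picked because it is conspicuous and won't smear. Yet the method also needs some of it to be carried away. Those are separate properties, and anything chosen for staying in place may do so completely. Then the far end remains blank whether or not a connection exists, while the neat starting mark makes everything look successful.

For me, that would mean a crisp spot on the colon and no dark node. Reasoning alone can't tell me whether graphite is such a material, but in mouse intestinal subserosa it is known to deposit without visible drainage. So I expect six negatives, which might tempt me to call our line unusual.

Could I borrow India ink from histology? No, it stalls too. Evans blue or Chicago blue at 2% would move, but so widely that I couldn't assign a node to this segment. The one that stays local and still reaches the node in seconds is Chinese calligraphy ink. Perhaps it clumps less, though that is untested. Either way, I can't just write "black ink" on the order.

I'll ask for AMI and pilot it undiluted in the ileum, passing it if the spot stays tight and a vessel and node blacken within a minute. For the colon, I'll expose the nodes, start filming, and inject 10 µl with the needle horizontal and bevel up. By the one-minute photograph, I should be able to follow a lymphatic to the caudal node.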